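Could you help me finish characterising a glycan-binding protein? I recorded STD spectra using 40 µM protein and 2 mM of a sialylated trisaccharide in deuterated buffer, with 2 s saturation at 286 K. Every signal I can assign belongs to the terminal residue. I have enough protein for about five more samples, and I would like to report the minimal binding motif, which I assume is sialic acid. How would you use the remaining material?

I would spend it on testing that assumption. The adjacent sugar may bind through hydroxyls or near protons you cannot resolve, so it can be essential even when its linkage proton shows nothing.

Use three samples for the parent glycan, an isomer with the other sialyl linkage, and 2-O-methyl-α-Neu5Ac. Keep your present conditions throughout. Calculate (Ioff − Ion)/Ioff from the reference and saturated spectra, treating overlapped peaks as undetermined.

Should all three bind, you can call sialic acid sufficient, although their affinities may differ. Should only the parent bind, the motif probably includes the next sugar and its linkage. If the isomer alone fails, suspect steric hindrance. If the glycoside alone fails, suspect additional contacts that either linkage permits.

Save the last two samples for competition against the parent. This checks for a shared site and can expose a tight binder that dissociates too slowly to give STD signals. Describe any negative as "no detectable binding at 2 mM." Evidence on how often silent neighbours matter is thin, so let these samples decide for your protein.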